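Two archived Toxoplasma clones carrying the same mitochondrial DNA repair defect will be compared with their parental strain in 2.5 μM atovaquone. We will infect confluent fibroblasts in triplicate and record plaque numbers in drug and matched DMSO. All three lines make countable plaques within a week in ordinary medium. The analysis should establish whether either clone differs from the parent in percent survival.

We will fix all treated plates at about day 12, keeping atovaquone on from 4–5 hours after infection. Repair-deficient survivors can grow too slowly to form plaques within a week, so earlier counts could score them as dead, while shorter exposure would measure recovery after washout. Spare plates will be checked for healthy vacuoles on days 5 and 7 and followed to confirm the endpoint, which rests on one lineage. Each line's percent survival will be 100 × treated plaques / DMSO plaques, using separate DMSO plates fixed at days 5–7.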